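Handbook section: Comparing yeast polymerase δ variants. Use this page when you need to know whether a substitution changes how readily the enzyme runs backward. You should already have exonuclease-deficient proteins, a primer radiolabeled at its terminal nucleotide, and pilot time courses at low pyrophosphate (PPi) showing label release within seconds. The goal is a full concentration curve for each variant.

1. Time cloudiness in a blank at your highest PPi. Expect about 30 seconds, although that estimate comes from another system.
2. Combine PPi with enzyme–DNA, then trigger with Mg²⁺. Premixing would cap dissolved PPi near 5 mM.
3. Collect several half-lives before clouding, because supersaturation is temporary. Slower variants cannot be measured this way.
4. Fit a hyperbola without metal-occupancy scaling when product release is limiting. That slow step can mask reduced chemistry even as PPi approaches total Mg²⁺.
5. Raise Mg²⁺ if early rates drop, since a variant may be limited by chemistry.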